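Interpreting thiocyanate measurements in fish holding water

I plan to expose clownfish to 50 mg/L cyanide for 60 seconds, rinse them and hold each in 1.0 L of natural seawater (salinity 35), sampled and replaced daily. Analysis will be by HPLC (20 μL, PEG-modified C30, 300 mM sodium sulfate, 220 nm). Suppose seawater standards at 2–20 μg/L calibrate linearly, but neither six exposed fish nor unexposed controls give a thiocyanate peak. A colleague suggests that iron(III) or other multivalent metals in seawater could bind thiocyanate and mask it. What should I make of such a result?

Iron(III) does bind thiocyanate, but the familiar red complex forms in acidic solution with abundant iron. At seawater pH, dissolved iron is roughly nanomolar and almost entirely hydrolysed or held by organic ligands. Thiocyanate at 2–20 µg/L is about 35–350 nM. With a binding constant of roughly 100 to 1,000 per molar, masking half of it would take around a millimolar or more of free iron(III). Even treating all the dissolved iron as available leaves a shortfall of about five orders of magnitude or more. Other trace metals are also too scarce, while magnesium and calcium bind only weakly and reversibly, and such ion pairs would dissociate in the mobile phase.

The calibration answers the objection directly as well. The standards were made in seawater, so they encountered the same metals and still gave a linear response down to 2 µg/L. Masking would have to be peculiar to water that had held a fish, and neither a fish nor its food could plausibly supply enough free metal. Loss before sampling is also unlikely to erase a substantial signal, since thiocyanate is non-volatile at this pH and reasonably stable over a day in clean seawater.

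The result should be read as a real negative within the method's demonstrated range. The exposed fish added less than about 2 µg of thiocyanate to their litre of water in each daily interval sampled, and metal binding does not explain the missing peak. This does not show that they absorbed no cyanide or made no thiocyanate, because they could retain it or release it too slowly to measure. It does show that, under these conditions, this water test fails to distinguish exposed clownfish from unexposed ones.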